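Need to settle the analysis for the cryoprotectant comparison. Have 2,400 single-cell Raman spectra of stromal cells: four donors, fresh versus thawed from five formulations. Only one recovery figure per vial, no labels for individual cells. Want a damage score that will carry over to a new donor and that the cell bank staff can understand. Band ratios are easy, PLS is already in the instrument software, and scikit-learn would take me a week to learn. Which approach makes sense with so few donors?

I would use a simple band-ratio score, with PLS as a cross-check, and skip scikit-learn. Your effective sample is about 24 donor and treatment combinations from only four independent donors, too few for flexible models to help.

Choose two or three ratios before looking at recovery. Reasonable candidates are nucleic acid to phenylalanine (785/1003 cm⁻¹), lipid to protein (2850/2930) and, with 532 nm excitation, cytochrome c to phenylalanine (750/1003). Preprocess identically, take each vial's median, and express it relative to that donor's fresh cells. For staff, you could also report the percentage of cells outside the fresh sample's central 95% range, where about 5% means unchanged.

Fit recovery against the score using three donors, predict the fourth, and rotate. Keep any band selection or tuning inside the training donors, and never split cells randomly, which gives flattering accuracy. Show all four results, and check that they beat simply predicting each formulation's average recovery.

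Run PLS the same way on vial-average spectra with one or two components, and prefer it only if it clearly wins across donors. If fresh cells won't be available routinely, test with a pooled fresh reference instead. Then lock the formula and treat it as provisional until it has worked on two or three new donors.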